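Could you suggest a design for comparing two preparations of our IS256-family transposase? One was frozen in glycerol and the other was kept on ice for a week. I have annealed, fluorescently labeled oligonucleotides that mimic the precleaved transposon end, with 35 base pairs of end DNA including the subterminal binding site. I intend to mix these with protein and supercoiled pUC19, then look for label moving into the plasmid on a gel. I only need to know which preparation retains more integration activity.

Your supercoiled pUC19 is a suitable substrate, so go ahead. Supercoiling can cause trouble with this family when the enzyme must join the two ends of a donor into a Figure-eight intermediate. For that reaction, you would linearize the donor before adding protein. Your ends are already cleaved and your plasmid is the target, so the assay skips end joining altogether. Integration can be much faster into supercoiled DNA, and cutting the plasmid could cost you signal.

1. Measure both protein concentrations and dilute them to the same submicromolar value. A reasonable start is 0.25 micromolar.
2. Mix each preparation with your labeled ends, which are long enough, and add equal amounts of target from one plasmid stock. Include a tube without protein.
3. Take samples at several times, stop them with EDTA, and remove the protein.
4. Run the gel, scan the fluorescence, and total the label in the plasmid products.
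5. Compare the preparations at early times, while product is still accumulating, and repeat the experiment to check that any difference holds.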